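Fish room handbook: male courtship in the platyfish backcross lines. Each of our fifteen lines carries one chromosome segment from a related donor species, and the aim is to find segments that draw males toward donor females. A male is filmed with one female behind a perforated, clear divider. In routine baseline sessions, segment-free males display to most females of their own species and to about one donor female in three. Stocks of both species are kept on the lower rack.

Use females of the two pure species. Hybrid females are useful when rejection of the donor is so complete that a segment can change preference without producing any courtship. Our baseline males display to donor females regularly, so that obstacle is absent.

1. Run baseline males and a few lines with both species at the start. This verifies that the current tanks and females give the usual response, with donor females courted sometimes but clearly less often.

2. Include donor males as a positive control. They should rank the females the other way round, showing that the assay reflects a species difference rather than one stock's poor condition.

3. Divide each line's males equally between the two female species, and test both groups on the same days. This keeps day effects out of the comparison.

4. Fix the session length and minimum display time beforehand, and score each male once as courting or not. Repeated sessions with one fish are not independent observations.

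5. Budget roughly 80 males per female species per line. Across fifteen lines, that provides about 80% power for a difference of 25 to 30 percentage points. Smaller groups will reliably reveal only larger effects.

6. Within each line, subtract the proportion courting their own species from the proportion courting donor females. Apply Fisher's exact test, with Holm correction for the number of lines. A significant positive value marks a candidate.

7. Judge candidates against the rest of the panel. A line that is merely listless can differ from segment-free fish without favoring donor females at all.

8. Repeat candidates with a new brood. Where a donor cue is known, present it on females of the males' own species alongside sham-treated females, to test whether it explains the response.

9. Record other lines as having no detected effect. Weak alleles, or recessive ones in heterozygous fish, can escape this screen.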